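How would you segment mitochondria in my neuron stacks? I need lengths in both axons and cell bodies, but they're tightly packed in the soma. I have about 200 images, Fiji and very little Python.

I'd use Fiji throughout, measuring individual lengths in axons but mitochondrial volume fraction and network length in somata, where touching mitochondria often can't be resolved.

- Outline the compartments separately, ideally using a cell fill.
- For flat axons, maximum-project, subtract background (rolling ball about 1 µm), threshold, skeletonise and run Analyze Skeleton.
- For somata, stay in 3D, deconvolve if possible, and use the Mitochondria Analyzer plugin's adaptive thresholding. Avoid watershed, which chops up tubules.

Check voxel calibration, tune on ten images against hand tracing, then batch with fixed settings. If thresholding fails, train a Labkit classifier, which needs no code.

If individual soma lengths are essential, trace resolvable ones in SNT, accepting a bias towards isolated mitochondria, or reimage with sparsely photoconverted mito-Dendra2.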